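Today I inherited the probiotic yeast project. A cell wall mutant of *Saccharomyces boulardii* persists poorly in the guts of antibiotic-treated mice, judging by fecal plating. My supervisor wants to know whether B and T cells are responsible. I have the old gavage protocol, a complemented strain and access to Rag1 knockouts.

My first instinct is to copy the old dose, but what would equal counts tell me? A permissive gut might let a feeble strain catch up, and I would wrongly credit the gene with evading lymphocytes. The evidence for such masking is slight and comes from bacteria, so I must find my own doses for yeast.

I will try both strains in knockouts at the old dose, a tenth and a hundredth. I want separation where the parent still colonizes dependably, comfortably above detection. Then I will repeat with about ten new mice per group, include the complemented strain and report every dose.

Sizing the immune effect requires normal mice at those same doses. I will compare the parent-minus-mutant differences in mean log10 counts through a strain-by-host interaction. Early pellets and later antibody measurements should help show whether the mutant ever settles in.

A gap in knockouts would mean that lymphocytes are not the whole explanation. I will favor immune dependence if equivalence survives near the parent's threshold and normal mice lose the mutant as adaptive responses develop.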